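If you test cats for gut parasites, you probably assume that an automated extraction kit delivers DNA ready for PCR. Yet inhibitors from the faeces can come along and make an infected animal test negative, which is why a preliminary solvent wash helps.

Now think of measuring detergents in seawater with dyes. Combine two extracts, and the negatively charged detergents mask the positively charged ones, probably by pairing up with them. In each case, the target's companions keep it from registering.

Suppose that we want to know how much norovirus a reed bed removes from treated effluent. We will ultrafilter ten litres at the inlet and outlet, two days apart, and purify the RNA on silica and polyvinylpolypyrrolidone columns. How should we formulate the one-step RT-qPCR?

We are comparing two concentrated mixtures, and whichever obstructs detection more will seem to hold less. Decaying reeds release humic substances, our version of the faecal inhibitors. If more survive in the outlet extract, we will credit the bed with removal that never happened.

We have already cleaned twice, so turn to the reaction. Bovine serum albumin may win back just a cycle, while T4 gene 32 protein can win five to eight. Use both, at 400 and 25 ng/µL respectively. The data are few and labs differ, so compare this with albumin alone, spiking norovirus RNA into water and both extracts. Allow for native virus, and dilute or repurify until delays are within two cycles.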